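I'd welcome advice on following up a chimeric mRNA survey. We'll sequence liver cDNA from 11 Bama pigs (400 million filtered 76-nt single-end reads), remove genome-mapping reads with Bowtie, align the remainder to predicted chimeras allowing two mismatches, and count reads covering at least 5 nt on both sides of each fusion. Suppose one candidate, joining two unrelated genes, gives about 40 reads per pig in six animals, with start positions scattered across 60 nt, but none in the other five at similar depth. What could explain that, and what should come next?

If this candidate eventually proved false, the first suspect would be the overhang rule. A read with 71 nt from one parent and only 5 nt beyond the junction provides almost no evidence of fusion, especially with two mismatches allowed. Spliced parental reads can also survive genome subtraction. However, such matches would pile up at the few start positions giving minimal overhangs. A 76-nt read has 67 eligible starts, and these reads cover about 60, so many must carry 20 to 38 nt on their shorter side. Chance matching cannot reasonably explain those, or their absence from five pigs.

The other step invisible to alignment checks is library preparation. Template switching or contamination could supply real junction-containing molecules. A single amplified ligation accident would not give scattered starts in six libraries, and recurrent switching should occur wherever both parents are expressed. This explanation is therefore unlikely unless the six positives share a preparation batch, which is easily checked.

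Sampling cannot account for the split either, since an expected count of 40 essentially never yields zero. Such an on/off pattern suggests a difference between animals. A segregating deletion, duplication or insertion could place the two sequences in one transcription unit absent from the reference. A variant affecting splicing or read-through, or sex-dependent expression of one parent, is also possible.

The likeliest reading is a real transcript present in only some pigs, most plausibly because of an inherited structural variant, with no need to invoke trans-splicing. The next step is to compare the split with sex, pedigree, batch and parental gene expression, then run junction RT-PCR and Sanger sequencing on fresh RNA from all eleven. Their DNA should be examined by long-range PCR or genome sequencing, because the breakpoint may lie deep within an intron. A rearrangement confined to the six expressing animals would explain the result.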